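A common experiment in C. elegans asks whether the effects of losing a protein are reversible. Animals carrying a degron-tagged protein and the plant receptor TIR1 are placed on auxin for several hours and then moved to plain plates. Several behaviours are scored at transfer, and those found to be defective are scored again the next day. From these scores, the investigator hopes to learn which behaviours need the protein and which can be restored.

This design assumes that impairment peaks at transfer. However, behaviour can outlast a protein by many hours, and the protein can stay low for days after auxin is removed. A behaviour that is intact at transfer may therefore fail on plain plates, even while another recovers. Retesting only the early defects misses this failure.

Begin by mapping each behaviour's onset under continuous auxin, since the washout cannot be interpreted without it. Sample from about 1 to 24 hours at the intended life stage, staggering starts so that ages match at testing. The order of failure can reverse between larvae and adults, and the most strenuous behaviour need not fail first.

Next, compare the pulse length with each onset. Any behaviour with a longer delay should look nearly normal at transfer.

Measure protein recovery for every pulse length, because longer pulses tend to leave weaker recovery. To test reversibility, use the shortest pulse that produces the defect of interest.

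Now count the whole period of low protein, including washout. If it exceeds a behaviour's delay, anticipate that the behaviour may decline after removal.

Score every behaviour at removal and 24 and 48 hours later against age-matched controls. Classify each as unaffected, recovering, persistently impaired or delayed in onset.

Finally, compare untreated tagged animals with and without TIR1. A difference suggests leaky degradation and may identify a behaviour sensitive to prolonged partial loss. Neuron-specific TIR1 can test where the protein is required.

A late defect does not establish permanent damage while protein recovery is incomplete, since that function may simply need more protein. The evidence for this pattern comes from one protein and one degron system, so measure the timings for each target, dose and TIR1 variant. Late decline is less likely when protein returns quickly or the assay directly reports its activity.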